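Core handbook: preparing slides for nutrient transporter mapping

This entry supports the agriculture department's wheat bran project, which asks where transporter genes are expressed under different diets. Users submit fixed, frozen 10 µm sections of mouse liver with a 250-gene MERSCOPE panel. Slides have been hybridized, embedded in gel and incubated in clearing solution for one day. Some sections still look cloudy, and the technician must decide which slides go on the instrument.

Visible tissue can be acceptable in plant sections such as young wheat inflorescences, where cell walls probably persist through clearing. These sections are mouse liver and have no cell walls. Cloudiness therefore suggests incomplete clearing, and the usual transparency endpoint applies.

1. Examine each section against a dark background, because residual tissue scatters light and is easier to see that way.
2. Return cloudy slides to clearing solution, following the manufacturer's temperatures, time limits and directions for replenishing proteinase K. Remaining protein and lipid can raise background and obscure transcripts.
3. Keep the dish sealed and inspect it daily, so that the gel stays wet and finished slides move on promptly.
4. If cloudiness persists, consult the manufacturer's procedure for resistant tissue, since some samples require additional digestion.
5. Once a section is transparent, wash it and stain with DAPI and PolyT as directed. Confirm that nuclei are visible, since they guide region selection and segmentation.
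6. Load the transparent slides and rebook the others, because a delay costs less than a failed run.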